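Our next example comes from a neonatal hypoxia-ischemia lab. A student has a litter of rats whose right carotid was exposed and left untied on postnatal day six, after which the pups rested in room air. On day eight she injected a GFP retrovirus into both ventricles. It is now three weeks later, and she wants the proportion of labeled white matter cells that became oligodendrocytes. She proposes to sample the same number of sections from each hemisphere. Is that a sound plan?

Ask what was there to infect on day eight. Shortly after a real hypoxic-ischemic insult, the injured side yields fewer labeled cells, probably because its dividing progenitors have been killed. You would then need extra tissue and would read percentages against a smaller total. But her pups had an open artery and breathed room air, so nothing depleted either side. Her plan is sound. She should take equal, matched sections, divide the labeled cells positive for GST-pi by all labeled cells, and average across pups, treating each animal as one replicate.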